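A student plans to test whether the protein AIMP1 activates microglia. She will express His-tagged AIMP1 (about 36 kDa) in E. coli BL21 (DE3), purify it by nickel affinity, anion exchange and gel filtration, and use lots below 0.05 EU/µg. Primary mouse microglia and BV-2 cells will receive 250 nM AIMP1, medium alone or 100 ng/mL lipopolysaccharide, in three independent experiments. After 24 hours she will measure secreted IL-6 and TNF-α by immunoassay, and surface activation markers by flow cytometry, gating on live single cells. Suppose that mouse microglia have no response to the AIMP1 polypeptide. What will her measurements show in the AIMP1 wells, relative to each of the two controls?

If the polypeptide does nothing, any response must come from something added with it, and the obvious candidate from E. coli is endotoxin. At 36 kDa, 250 nM is 9 µg/mL, so her specification allows less than 0.45 EU/mL in the well. At roughly 10 EU per nanogram, that is less than about 45 pg/mL of lipopolysaccharide, at least 2,000-fold below her positive control.

That gap is somewhat less reassuring than it sounds, because 100 ng/mL is usually saturating. The better comparison is with the threshold for activation, which is roughly tens to hundreds of pg/mL for primary microglia in serum and generally higher for BV-2 cells. A lot just under the limit could therefore reach the foot of the primary cells' response curve. Strong activation would probably need around ten times her ceiling or more, and her actual lots may be well below that ceiling.

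Bacterial lipoproteins could also stimulate the cells through TLR2 without registering in an endotoxin assay. However, three different chromatography steps that have cleared endotoxin this well should also have removed most of them, and nothing here suggests a substantial residue.

She should expect IL-6, TNF-α and surface markers in the AIMP1 wells to be at or close to the medium-only values, and far below the lipopolysaccharide values, in both cell types. A small cytokine rise in primary microglia is possible with a lot near the limit. If she sees one, she should check it with a TLR4 inhibitor and a lipopolysaccharide dose matched to that lot's measured endotoxin before attributing it to AIMP1.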